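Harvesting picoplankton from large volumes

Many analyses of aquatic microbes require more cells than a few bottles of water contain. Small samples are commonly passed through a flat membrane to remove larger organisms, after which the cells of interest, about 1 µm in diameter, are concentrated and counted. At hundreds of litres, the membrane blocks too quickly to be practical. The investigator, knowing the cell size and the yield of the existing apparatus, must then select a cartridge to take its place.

The selection should begin far coarser than cell size suggests. A micron rating indicates which large particles a filter stops, without guaranteeing passage of small ones. Cells slip through the discrete holes of a track-etched membrane but can lodge within a mat of fibres. Consequently, polymer cartridges rated as high as 20 µm may deliver only half to two-thirds of the cells, and pleating helps little. Pleated polypropylene rated at 35 µm can deliver nearly all of them, as a 5 µm membrane does.

This starting value has a narrow basis and is not established for woven screens, larger cells or cells attached to particles. Measurement must therefore settle the choice. Pass diluted culture through the entire apparatus at operating flow, with replicates for each cartridge and the original membrane. From flow cytometer counts, calculate

recovery = (final concentration × final volume) / (initial concentration × initial volume).

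A cartridge is acceptable when its recovery divided by the membrane's is close to one. Otherwise, try a coarser grade. Confirm the choice with natural water at full volume, and remove the additional unwanted plankton by flow sorting.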